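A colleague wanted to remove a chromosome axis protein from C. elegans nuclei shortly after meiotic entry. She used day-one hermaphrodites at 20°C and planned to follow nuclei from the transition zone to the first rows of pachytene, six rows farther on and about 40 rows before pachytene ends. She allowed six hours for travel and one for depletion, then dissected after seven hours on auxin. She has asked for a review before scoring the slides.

Score the slides as planned, because seven hours was a sensible exposure. The one-row-per-hour rule becomes misleading when nuclei cross roughly the last 20 rows of pachytene. There they slow to about 0.8 and then 0.57 rows per hour, so the journey takes around half as long again as the rule predicts.

Her path ends about 40 rows before the end of pachytene, well short of that slow stretch. Nuclei leaving the transition zone move at approximately 1.2 rows per hour, which puts six rows at five hours against the six she allowed. That difference amounts to about one row, comparable to the uncertainty in marking the edge of the transition zone by eye. She has also included the depletion lag, and the sex, age and temperature of her animals call for no adjustment.

She should confirm loss of the protein in the scored region, compare with untreated animals of the same age, and state in her methods that she assumed approximately one row per hour in early prophase.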